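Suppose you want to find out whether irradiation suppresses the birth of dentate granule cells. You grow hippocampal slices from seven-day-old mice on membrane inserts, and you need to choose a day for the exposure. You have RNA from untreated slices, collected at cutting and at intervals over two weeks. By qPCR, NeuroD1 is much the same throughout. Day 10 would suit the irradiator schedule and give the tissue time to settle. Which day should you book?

Book a day at the very start of culture, and confirm the choice by running DCX and Hes5 on that RNA. These slices lose about nine tenths of their granule cell production within a week. By day 10, there would be little left to suppress, and you might wrongly call the radiation harmless.

Why did NeuroD1 give no warning? In the animal, it marks differentiating progenitors. In a cultured slice, its total mRNA can hold steady for two weeks while production collapses. Perhaps maturing neurons fail to turn it off, although that idea is untested.

So build your timetable this way. Take freshly cut tissue as day 0, followed by days 1, 3, 7 and 15, with four to six slices in each pool. Subtract the reference Ct from the target Ct to get ΔCt. The percentage remaining is 100 × 2^−(ΔCt − mean day 0 ΔCt). Expect DCX and Hes5 to roughly halve by day 3 and end near a quarter. The loss of new neurons is steeper, so these percentages are not production rates.

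Next, check against cells, because the evidence for those figures is narrow and your medium may matter. Give sister slices BrdU for 48 hours from day 0 or day 7, grow them for 14 more days, and count BrdU/Prox1 double-positive cells per dentate area. Drop any transcript that stays level while those counts fall. Fresh tissue of matching age will show how much decline is ordinary development, and activated caspase-3 staining will show whether progenitors are dying.

Finally, remember that DCX and Hes5 are guides to untreated slices. A treatment can move a transcript independently of neuron production, so when you irradiate, count newly born cells again.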